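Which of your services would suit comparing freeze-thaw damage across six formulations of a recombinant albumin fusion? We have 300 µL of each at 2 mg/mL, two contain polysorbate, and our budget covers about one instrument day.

The best use of one day is analytical size-exclusion chromatography (SEC), with a quick dynamic light scattering (DLS) screen if both fit the quote. SEC quantifies monomer loss and soluble oligomers, while DLS catches larger aggregates that the column filters out. If you can book only one instrument, choose SEC with UV detection. Availability and pricing would need confirming when you book.

I'd set it up like this:

- Split each formulation into three 90 µL portions in identical tubes, keeping the remainder in reserve. Use one as an unfrozen control, and give the others one and five freeze-thaw cycles. If the stocks are already frozen, use the first thaw as your baseline.
- Do the cycling beforehand, using your real storage temperature and thawing method, so the paid day goes on measurement.
- Inspect for haze, then run DLS on unspun, unfiltered samples, using about 20 to 30 µL in a low-volume cuvette or plate.
- Spin the rest and inject 10 µL, or 20 µg, for SEC. Eighteen samples at 15 to 20 minutes each take up to six hours, leaving time for blanks and a few repeats.

Send about 1 mL of each matching buffer, especially the two with polysorbate. Its micelles are close to an albumin fusion in size, so they can distort the DLS result and sometimes give a small SEC peak.

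Rank the formulations by monomer peak area relative to their own controls, then by oligomer growth and DLS changes. Monomer percentage alone can look excellent even when much of the protein has precipitated. Likewise, a steady DLS signal after thawing may only mean that aggregates have stopped growing. With one tube per condition, treat small differences as ties.

SEC with multi-angle light scattering is worth the extra cost if you need to identify the oligomers. Flow imaging is better for subvisible particles but would use much of your sample, so save it for the best two formulations. I'd skip thermal unfolding here, as melting temperature is a poor predictor of freeze-thaw damage.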